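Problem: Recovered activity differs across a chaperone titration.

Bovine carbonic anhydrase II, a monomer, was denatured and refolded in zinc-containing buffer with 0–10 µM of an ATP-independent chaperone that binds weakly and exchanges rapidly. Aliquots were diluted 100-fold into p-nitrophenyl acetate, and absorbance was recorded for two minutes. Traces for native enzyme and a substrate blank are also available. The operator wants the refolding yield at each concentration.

Diagnosis: Initial rates can understate refolding when a chaperone holds nearly folded subunits that must join together to become active. After dilution, rebinding competes with their assembly, creating a lag that grows with chaperone concentration. Such samples need long recordings and a fit to the steepest linear segment.

This enzyme works as a monomer, so there is no assembly step to delay. Ordinary initial rates are appropriate, and the existing traces should suffice.

Action: Calculate the yields in the usual way.

1. Confirm that all samples had the same refolding time and dilution, and that the native control contained the same amount of enzyme. Assay temperature, pH and substrate concentration should also match.
2. Inspect each trace and exclude any readings disturbed by mixing.
3. Fit a line to the initial straight portion. If a trace flattens too quickly to fit, repeat the assays with less enzyme in both samples and control.
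4. Fit the blank over the same interval. This correction matters because p-nitrophenyl acetate hydrolyzes without enzyme, which would otherwise inflate the lowest yields.
5. Calculate yield (%) = 100 × (initial sample slope − blank slope)/(initial native slope − blank slope).
6. As a routine control, assay the highest carried-over chaperone concentration both alone and with native enzyme. It should neither contribute activity nor change the native rate.
7. Plot yield against chaperone concentration, showing the spread among independent refolding reactions.

Interpretation: If the controls pass, read the differences as real differences in active enzyme recovered at the sampling time. There is no reason to extend these assays or search for a later slope. Doing so would consume more substrate and could allow additional folding in the cuvette.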